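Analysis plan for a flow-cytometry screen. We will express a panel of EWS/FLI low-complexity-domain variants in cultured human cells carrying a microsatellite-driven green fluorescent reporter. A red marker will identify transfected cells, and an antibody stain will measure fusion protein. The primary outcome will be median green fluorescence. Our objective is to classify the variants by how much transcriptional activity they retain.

Each variant will be measured on both the isolated repeat and its native promoter. In luciferase assays, the mutant DAF appears nearly dead on the repeat but matches wild type on native NR0B1, despite only partial activity in sarcoma cells, so we will check for similar disagreement here. At matched protein levels, we will subtract empty-vector fluorescence and express the remainder as a fraction of the wild-type increase, separately for each reporter. Only variants resembling an EWS-domain deletion on both will be classed as reporter-inactive, and none will be called fully functional from fluorescence alone.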